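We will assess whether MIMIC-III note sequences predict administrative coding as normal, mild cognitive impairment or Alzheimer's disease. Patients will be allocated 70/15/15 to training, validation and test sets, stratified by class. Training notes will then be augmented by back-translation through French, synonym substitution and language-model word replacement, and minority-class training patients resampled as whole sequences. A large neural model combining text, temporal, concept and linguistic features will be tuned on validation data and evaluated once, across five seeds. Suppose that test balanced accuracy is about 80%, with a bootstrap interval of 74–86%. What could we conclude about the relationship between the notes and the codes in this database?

The reading depends first on whether the test patients are independent of everything used to build the model. They are allocated before augmentation and resampling, so no paraphrase or duplicate of a test patient's notes enters training. Tuning uses the validation set, and the test set is evaluated once. Back-translation or word replacement may occasionally distort a clinical statement, but that affects only the training material, and any harm is already reflected in performance on unaltered test notes.

Balanced accuracy averages recall across the three classes, so always choosing the commonest class would score about 33%. Even the lower limit of 74% is far above that. The interval, bootstrapped by patient, describes uncertainty from the test sample, while the five seeds describe variation in training. We will report each class's recall and patient count alongside the average, since the smallest class will be the least precisely estimated.

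The notes will often name the diagnosis or its treatment, and the model may rely heavily on those mentions. That would undermine a claim to detect unrecognised impairment or subtle changes in language. Our question, however, is whether notes predict administrative coding, and a written diagnosis that a coder then records is a legitimate part of that relationship. Likewise, imperfect agreement between codes and true cognitive status does not affect this result, because the codes themselves are the outcome.

We would conclude that note sequences in MIMIC-III carry substantial information about which of the three coding categories a patient receives, and that this model recovers it in unseen patients from the same database with an average per-class recall of about 80%, plausibly between 74% and 86%.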